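Dear student,

You might hastily dismiss B cells lacking GL7, a marker of the sites where antibody genes mutate, as unmutated. But sorting immunised mouse spleen on that assumption misses a mutated population, probably because cells lose GL7 while maturing into antibody secretors.

Likewise, FTMap finds drug pockets by counting clusters of simulated probes. Its cutoff from soluble proteins rejects many real pockets in membrane receptors, probably because other sites compete for probes. Both rules mistake the familiar specimen for the whole class.

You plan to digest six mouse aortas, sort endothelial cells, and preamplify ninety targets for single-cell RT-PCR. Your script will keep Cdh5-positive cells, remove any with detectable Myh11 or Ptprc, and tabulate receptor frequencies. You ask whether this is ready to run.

Your Myh11 rule, like the GL7 gate and the probe count, dismisses candidates before other evidence is heard. It could leave you nothing. Aortic endothelial cells can all carry weak Myh11, although the evidence is slim and nobody knows whether they transcribe it or pick it up.

Please add smooth muscle cells from those aortas first, and compare levels. Put the cutoff midway between the two median Myh11 Ct values, provided that falls in a clear gap, and keep candidates with weaker or undetected signal. Leave the Ptprc rule alone. Finally, confirm that your cells generally express endothelial Gpr116 and Eltd1, with little or none of the muscle genes Lgr6 and Mrgprf.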